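About 400 µm below the surface of an anaesthetised adult rat's sensory cortex, slow waves reverse sign. Look there in a two-week-old pup and you will miss the reversal, which lies roughly twice as deep because middle-layer currents are immature.

Sequencing has a similar trap. A culture-adapted avian reovirus gives plentiful viral reads, possibly owing to its high titer, so runs planned around it leave field isolates short. In both, expectations lean toward the case that supplied them.

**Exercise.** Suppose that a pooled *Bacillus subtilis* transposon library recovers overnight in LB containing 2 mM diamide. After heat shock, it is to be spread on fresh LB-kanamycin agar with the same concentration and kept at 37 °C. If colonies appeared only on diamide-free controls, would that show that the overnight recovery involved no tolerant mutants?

**Solution.** It would not. The liquid culture, like the adult rat or adapted virus, sets an expectation for something unlike itself. A population probably recovers by consuming the diamide, whereas diffusion keeps replenishing it around a solitary cell. Blank plates are therefore expected whether or not tolerant mutants are present.

Colony formation fails at a fraction of the dose that delays broth growth. For such a library, the useful plate dose is near 200 µM; halving it permits satellites, and doubling it prevents colonies for 40 hours. Repeat the plating at 0, 50, 100, 200, 300 and 400 µM, pick from the dose giving discrete, satellite-free colonies, and retest each candidate against the parent in broth at 2 mM.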